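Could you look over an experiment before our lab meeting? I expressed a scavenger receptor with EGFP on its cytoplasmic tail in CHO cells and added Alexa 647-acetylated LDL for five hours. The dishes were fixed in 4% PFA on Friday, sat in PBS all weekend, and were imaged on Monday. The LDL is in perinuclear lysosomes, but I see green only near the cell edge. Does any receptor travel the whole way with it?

It may, and I would permeabilize a spare dish before deciding. A tail tag can face acid once it is sorted into intraluminal vesicles, and a weekend in PBS is no guarantee that its fluorescence has returned. Saponin can reveal GFP hidden in fixed cells, though the evidence is slim and retained acid is only a plausible cause.

For a proper comparison, follow this plan.

1. Load fixable dextran for an hour, chase for six hours, and repeat the uptake with no-LDL and untransfected controls.
2. Fix paired dishes for 15 minutes in your 4% PFA.
3. Give one of each pair 20 minutes in 0.25 mg/mL saponin in neutral PBS at room temperature. This step matters most. Then stain it for LAMP-1.
4. Image both identically in neutral buffer, and compare GFP above background using dextran outlines throughout.

Newly visible green means the tag made the journey. If the lysosomes stay dark, try receptor antibodies and lysosomal protease inhibitors before claiming separation. For the meeting, say "not detected in unpermeabilized cells".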